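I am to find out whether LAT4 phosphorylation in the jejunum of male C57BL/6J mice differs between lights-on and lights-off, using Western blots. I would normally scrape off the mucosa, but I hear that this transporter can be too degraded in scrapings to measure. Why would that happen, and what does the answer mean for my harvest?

The cause is unknown. I can picture the slide rupturing cells and exposing them to digestive proteases, but that is only a possibility. What bench experience does show is that scrapings can lose too much LAT4 for a phosphorylation blot, while washed villi released with cold EDTA give quantifiable bands.

That comparison changes several things at once. Washing, inhibitors, EDTA, the amount of tissue, or the animals and their diet could account for the contrast. I therefore can't assume that a lighter hand with the slide would help, and I should copy the whole preparation that works.

That means opening and emptying the jejunum, then working at 0–4°C in PBS without calcium or magnesium. I'll wash short pieces three times, rotate them in 2 mM EDTA for 30 minutes, and release the villi by inversion in fresh PBS. Their membranes go on the gel, and I divide phosphorylated by total LAT4, each normalized to actin.

It costs more time and tissue, but both harvests will be washed villi, with protease and phosphatase inhibitors at collection and lysis.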